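## When binding assays disagree

A purified viral protein that binds telomeric repeats loses its gel shift to a 100-fold excess of either identical or random DNA, so it looks nonspecific. Yet by surface plasmon resonance (SPR), it binds both repeat strands, shows no detectable binding to a scrambled strand, and prefers the C-rich strand roughly 100-fold over the G-rich gel probe.

If your gel looks like this, leave sequence preference open and measure binding to each strand directly.

## Why they might disagree

This isn't a like-for-like comparison, because salt, other buffer ingredients, contact time and DNA immobilization also differ. Enough of a weak competitor can displace a tighter-binding probe, so abundant competitor and a weaker-strand probe may hide selectivity. Alternatively, long incubation in low salt may allow real nonspecific binding.

## Measure binding directly

SPR is workable, though not shown to beat a carefully titrated gel.

1. Prepare each strand, the duplex, and scrambled controls matched for length and composition.
2. Vary repeat number at constant length. This protein binds a short single repeat poorly, whether from length or copy number, and bench experience suggests three repeats suffice for it.
3. Immobilize biotinylated DNAs at about 60 response units. In buffer with 0.1 M NaCl, inject a blank and twofold protein steps from 50 to 800 nM, allowing three minutes for association and ten for dissociation. Adjust the range to bracket each dissociation constant (Kd).
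4. If responses plateau, fit them to R = Rmax × P/(Kd + P), where P is protein concentration. Otherwise, inject for longer or fit the kinetics. Report ratios of apparent Kd values, or a lower bound on Kd for undetectable binding.
5. Include the fusion tag alone and, if available, a binding-site mutant.

If your assays disagree, label each strand in turn and titrate identical and scrambled competitors from 1- to 100-fold at subsaturating protein, with and without 0.1 M NaCl. Much weaker scrambled competition indicates a preference, condition-dependent if it needs salt, while equally effective competition throughout suggests nonspecific binding in those conditions.

## How far it holds

This pattern holds in vitro for human herpesvirus 6B U94 fused to maltose-binding protein. The 6A version shows the same gel pattern and, from bench experience, similar SPR behavior. The strand preference could partly reflect G-rich strand folding. The protein also binds telomeric duplexes, but check before assuming selectivity for duplexes, for other proteins or motifs, or in cells. An ordinary gel shift remains enough to show DNA binding.

By default, report that the protein binds DNA, and compare affinities for both strands, the duplex and scrambled controls before calling it nonspecific.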